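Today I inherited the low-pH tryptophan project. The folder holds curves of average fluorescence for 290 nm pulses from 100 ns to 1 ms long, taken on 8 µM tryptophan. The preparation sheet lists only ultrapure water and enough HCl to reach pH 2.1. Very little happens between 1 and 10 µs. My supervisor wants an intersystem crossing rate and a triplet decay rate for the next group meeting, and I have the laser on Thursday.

I am tempted to fit these and report that acid leaves hardly any triplet. But with only water and HCl, I should expect fluorescence to grow between about 0.5 and 10 µs, covering the triplet's decay at 1–3 µs. The likely explanation is that excited cations shed their carboxyl proton and accumulate as brighter zwitterions. Without buffer, equilibrium returns at around 0.8 µs⁻¹, almost the triplet's own decay rate. A model containing only dark states cannot untangle that.

So I need new samples. I will dissolve 0.477 g of HEPES, add tryptophan for a final 8 µM, bring the pH to 2.1 with HCl and make up to 50 mL. Using 40 mM HEPES at this pH feels odd, but its job is to hurry proton exchange, which should become some forty times faster.

How will I know that is enough? A downward slope proves little, since a leftover rise could just make it shallower. I will start Thursday with a 0–40 mM series at my strongest irradiance and check that the upper concentrations give overlapping curves with no hump.

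Then I can record at 5, 20, 45 and 90 kW/cm², holding the duty cycle near 1%, and repeat after removing oxygen to get a larger triplet amplitude.

My global fit needs the triplet, a 60–100 µs radical and one slower dark state. Below saturation, build-up is b = σΦ·τ·kisc, the product of excitation rate, fluorescence lifetime and intersystem crossing rate. The amplitude b/(b + kt) and relaxation rate b + kt then separate b from the decay rate kt. I must measure τ here, since assuming 3 ns could understate kisc by up to a factor of three.

The neutral, aerated values of about 28 µs⁻¹ for kisc and 0.74 µs⁻¹ for kt are only guides in acid. I will also mention that a protonated triplet of roughly 26 ns would escape my shortest pulses.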